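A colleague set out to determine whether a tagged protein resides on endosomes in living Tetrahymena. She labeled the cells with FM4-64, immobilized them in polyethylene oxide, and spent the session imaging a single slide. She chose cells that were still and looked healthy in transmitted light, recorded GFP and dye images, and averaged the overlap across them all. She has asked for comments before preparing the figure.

One slide in polyethylene oxide (PEO) lasted the entire session, and the dye pattern played no part in choosing cells. With time under a coverslip, and in PEO especially, Tetrahymena can form apparent multivesicular phagosomes that gather FM4-64 and may be mistaken for endosomes.

Her average could be off in either direction. Protein-free bodies containing half the measured dye would cut its overlap in half, whereas protein-bearing or autofluorescent ones could raise it. Those effects are inferred, as descriptions of the artifact are qualitative. I recommend repeating the session as follows.

She should use the weakest induction that reveals the pattern and allow two hours in 0.2% yeast extract with 0.003% iron EDTA to dim food vacuole autofluorescence. After five minutes in 5 µM FM4-64, cells should be pelleted, resuspended and combined 1:1 with 6% PEO (900 kDa) immediately before mounting.

On a practice slide, she should watch for stained, phagosome-sized bodies holding smaller vesicles, taking care not to count normal food vacuoles or posterior endosome clumps. That gives her a fixed exclusion rule and a deadline for changing slides. Imaging can start early, since endosomal Rabs, for example, meet the dye within ten minutes.

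The essential change is to inspect each cell throughout its depth in the dye channel, without seeing GFP, and keep only those with few or no such bodies. Erasing the bodies afterward would retain cells whose other trafficking may be disturbed. She should log rejections and minutes since mounting.

Accepted cells need single confocal planes with both channels captured together. After thresholding each channel separately for bright structures, she should divide its summed intensity in pixels common to both masks by that in its own mask.

Plotting overlap and rejection rate against slide age will expose drift. If overlap drifts, fresh and aged mounts at the same interval after labeling can distinguish mounting effects from ordinary transport. She should also compare rejections across strains, including untagged cells, and report bodies seen immediately in only one as a possible phenotype.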